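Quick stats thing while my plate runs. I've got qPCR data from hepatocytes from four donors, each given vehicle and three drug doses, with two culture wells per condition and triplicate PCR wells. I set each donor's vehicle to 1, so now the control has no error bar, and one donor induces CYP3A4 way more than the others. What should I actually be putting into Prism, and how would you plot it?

Put delta Ct values into Prism, one per donor per condition, so n is 4. They're already on a log scale, which tames your strong inducer, and they keep the variation between vehicle samples.

- Average the PCR triplicates, then calculate reference Ct minus CYP3A4 Ct for each culture well. That way round, higher means more expression.
- Average the two culture wells, since they aren't independent donors.
- Make a Column table with four donor rows and four columns for vehicle and the doses.
- Run repeated measures one-way ANOVA, matching across rows, with the Geisser-Greenhouse correction and Dunnett's comparisons against vehicle. Use the mixed-effects option if a value is missing.

If your main question is whether expression rises with dose, a test for linear trend is a good alternative, provided the doses are evenly spaced, usually on a log scale. Choose before looking at the P values.

For the main figure, I'd plot fold change against dose on a log2 axis, with a different symbol and connecting line for each donor, and mark the geometric mean. Vehicle at 1 without an error bar is fine, because it's 1 by definition. Just say in the legend that statistics were done on delta Ct. A second panel of the delta Ct values will show the baseline spread.

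To report effect sizes, take each mean difference from vehicle and its confidence limits, and raise 2 to those powers. A difference of 3 cycles with limits of 2 and 4 becomes 8-fold, with limits of 4 and 16. Check the sign, as Prism may give vehicle minus drug.

Keep the strong responder, and look at that donor's vehicle value. Basal CYP3A4 varies enormously, and a low baseline often explains a huge fold change. If its vehicle Ct is near 35, that fold change will be imprecise. With only four donors, consistent direction and effect size tell you more than a borderline P value.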